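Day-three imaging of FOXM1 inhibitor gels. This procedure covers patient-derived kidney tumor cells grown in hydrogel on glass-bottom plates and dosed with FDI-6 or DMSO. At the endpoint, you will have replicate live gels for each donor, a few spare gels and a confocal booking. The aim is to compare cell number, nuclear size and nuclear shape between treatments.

The essential rule is that the cell body defines the object. High-dose FDI-6 can leave about half of cells with no visible nucleus, mostly unmarked by ethidium, so nuclear segmentation discards them without warning.

1. Incubate live gels in 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, with 5 µg/mL Hoechst 33342 for the final 8. Acquire transmitted light too, since affected cells can be faint.
2. Segment calcein without nuclear seeds, so Hoechst-negative cells are kept. Include ethidium-positive dead cells and flag bodies found only by transmitted light. Disable roundness filters, which reject thin, protruding cells.
3. Enter one row per body. Tabulate inseparable clusters as colonies, by number and size, because their nuclei give unreliable counts.
4. Segment DNA separately and link each piece to its surrounding body, so fragments never become extra cells. Log fragment count, summed nuclear size and status (intact, fragmented or undetectable). Leave size and shape empty for undetectable nuclei, since zeros distort averages.
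5. Derive thresholds from background and depth-matched DMSO cells, because signal fades with depth. View treated cells before fixing debris limits, or shrunken nuclei may be discarded.
6. Report each gel's total cells, fragmented fraction and f = cells without detectable nuclei / all cells. Print f beside nuclear measurements, which cover only 1 − f of the population.
7. Validate against blinded manual body counts in each condition, expecting f near zero in DMSO. Search whole stacks for out-of-plane nuclei, and image unstained treated gels to reveal drug fluorescence.
8. Fix spare gels for lamin staining or another DNA dye, because quenching, altered uptake or efflux could explain absent signal. Do not read calcein as proof that cells can divide.

The evidence covers only one compound at high concentration. Ordinary nuclear segmentation suffices if your pilot shows one nucleus in nearly every body under every treatment.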